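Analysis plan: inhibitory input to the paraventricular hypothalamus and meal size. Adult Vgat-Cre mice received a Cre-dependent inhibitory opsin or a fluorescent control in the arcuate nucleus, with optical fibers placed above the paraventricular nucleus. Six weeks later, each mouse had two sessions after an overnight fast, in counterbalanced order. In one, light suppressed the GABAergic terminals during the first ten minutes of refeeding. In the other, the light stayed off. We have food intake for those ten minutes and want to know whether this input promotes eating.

The primary analysis will be the usual within-animal comparison. For each mouse, subtract intake with the light off from intake with the light on. Compare these differences between opsin and control mice, allowing for session order, and report the effect with its 95% confidence interval. Confirm expression, fiber placement and terminal suppression in the ordinary way.

We considered whether loss of the target neurons could confound this result. That problem arises when adult neurons lose inhibition continuously for weeks. After GABA-A γ2 deletion, for example, paraventricular neurons can look simply overactive at four weeks and be dying by eight to twelve. Such experiments need survival checks through the endpoint, and questions about rhythm call for adult replacement with a constantly expressed copy.

Here, inhibition is reduced for ten minutes, and intake is measured during those same minutes. The preceding six weeks only allow the opsin to accumulate, with the receptors intact. No serial degeneration cohorts or replacement allele are needed. We will interpret a difference as an acute effect of suppressing this input.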